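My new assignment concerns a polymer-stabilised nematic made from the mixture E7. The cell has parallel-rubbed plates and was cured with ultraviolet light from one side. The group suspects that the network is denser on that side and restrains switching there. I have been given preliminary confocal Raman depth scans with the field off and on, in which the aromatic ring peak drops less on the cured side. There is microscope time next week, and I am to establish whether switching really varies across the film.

The network explanation is attractive, but these scans would not establish it. Wherever the nematic turns, its refractive index changes, altering the position and shape of the focus. The resulting gain or loss of signal depends on depth and voltage, and could imitate a restraining network.

My priority is to find a band of the liquid crystal itself that ignores polarisation. The 625 cm⁻¹ band works for 5CB, but I cannot assume that it carries over to this mixture. I will rotate the laser polarisation on a uniformly aligned, untwisted E7 cell and look for a band that stays flat while the ring stretch oscillates. It must also be clear of polymer peaks. Without one, I will have to report that the raw ratios cannot settle the question.

I will measure through a thin coverslip with a pinhole of about 25 µm, since thick glass or a wide pinhole blurs layers together. To locate the interface, I can build a cell with a 0.5 µm PMMA alignment layer containing roughly 1 mM [Fe(bipy)₃](BArF)₂. Under 532 nm excitation, its 1486 cm⁻¹ band peaks at the interface, and an intensity change on switching reveals a focus change. It is only for tracking, because it does not share the nematic's sampled volume.

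With polarisation along the rubbing, I will record the ring intensity S and reference intensity N at every depth in both states. The quantity to compare is R = (S_off/N_off)/(S_on/N_on), which removes the optical factor N_off/N_on. Its uncertainty must include the reference noise.

Field-off S/N will tell me about initial order. Field-on spectra at 0° and 90° should coincide wherever alignment is along the viewing axis.

A gradient that persists in R supports uneven switching, while one that vanishes was optical. Even a flat profile could hide a thin pinned layer, because dividing by N does not sharpen the depth resolution.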